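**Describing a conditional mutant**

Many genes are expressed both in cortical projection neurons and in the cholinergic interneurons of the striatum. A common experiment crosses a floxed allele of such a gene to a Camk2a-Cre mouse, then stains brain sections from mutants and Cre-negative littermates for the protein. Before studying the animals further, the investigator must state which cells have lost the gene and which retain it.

Most people first consult the driver's description and list interneurons as spared. Yet the BAC iCre line recombines in around 80% of striatal cholinergic interneurons, which are too sparse to notice among labeled spiny neurons. Where they dominate a gene's striatal expression, efficient deletion removes about 80–90% of positive nuclei, even without cell loss. Treat them as targeted until tested. Cross your driver to a reporter, score labeling among choline acetyltransferase-positive cells, and count protein-positive and cholinergic cells separately in both genotypes. The evidence is narrow, and other Camk2a lines may differ.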